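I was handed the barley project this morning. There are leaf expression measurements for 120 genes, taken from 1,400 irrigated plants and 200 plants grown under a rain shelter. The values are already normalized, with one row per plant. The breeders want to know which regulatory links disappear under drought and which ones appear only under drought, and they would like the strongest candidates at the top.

Most people would fit one network per treatment and list the mismatches. But 1,400 plants reveal weak links that 200 miss, so many shared links would seem to vanish in drought. My next impulse is to trim the irrigated set to 200 for everything. That would suppress those false losses, but it would suppress real losses too, and the lost power usually matters more. I need to handle the breeders' two questions separately.

First, I'll draw 200 sheltered plants with replacement, fit a causal graph, and repeat many times. The share of graphs containing a link is D.

Second, I'll do likewise with draws of 1,400 irrigated plants, also with replacement, and call that share Wfull. Links lost in drought get ranked by Wfull − D. Their evidence lives in the irrigated plants, so I want that set at full strength.

Third, I'll repeatedly pick 200 irrigated plants without replacement and call the resulting share W200. Links gained in drought get ranked by D − W200. Trimming now takes nothing from the data that hold the signal, and it tends to reduce the deduction. AUROC should hold or improve.

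Fourth, I'll simulate pairs of networks with 1,400 and 200 observations, using densities, effects and distributions believable for barley. The support for this recipe is mostly from sparse linear Gaussian networks, so I need my own check. I'll compute AUROC and precision-recall area for gains and losses, for both adjacencies and arrows. Those runs will also decide between PC and FGES and give me cutoffs that maximize F1. If the breeders care most about precision, I'll try D − Wfull for gains as well, since matching is less dependable on that measure.

Finally, I'll send both lists with a warning that the scores are heuristic, that weak shared links can still look lost, and that performance under hidden confounding is untested.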